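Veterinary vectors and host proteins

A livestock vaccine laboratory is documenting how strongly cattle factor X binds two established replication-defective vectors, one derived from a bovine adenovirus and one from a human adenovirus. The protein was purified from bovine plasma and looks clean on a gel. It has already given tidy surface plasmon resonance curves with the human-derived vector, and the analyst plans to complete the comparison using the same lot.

Success with one adenovirus type does not qualify a lot for another. Factor X from plasma may include enough of its activated form, factor Xa, to interfere on some types only. A gel can miss these traces, and size exclusion resolves the two proteins poorly.

Bovine protein is the right choice for cattle, but it needs pretreatment. Bring the thawed stock to 125 µM GGACK, an irreversible Xa inhibitor, and hold it on ice for 30 minutes. Hexon binding uses the separate Gla domain. Remove excess inhibitor by dialysis at 4°C against 10 mM HEPES, 150 mm NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4, and dialyze the vectors separately to match. Redetermine the protein concentration, confirm inactivation with a chromogenic Xa substrate, and measure both vectors with this preparation.

The precaution rests on bench experience, and neither the mechanism nor the magnitude is established. An analyst can test it by comparing inhibited and mock-treated protein on each vector. Use unused surfaces, since any proteolytic damage would persist.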